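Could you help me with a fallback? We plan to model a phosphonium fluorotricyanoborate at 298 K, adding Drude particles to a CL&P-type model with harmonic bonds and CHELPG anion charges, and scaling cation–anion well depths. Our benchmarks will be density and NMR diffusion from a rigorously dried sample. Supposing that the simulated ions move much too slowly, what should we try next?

Water speeding up the real liquid would be most people's guess, but your sample will be dry. I notice instead an atom surrounded on every side, whose charge comes from the potential beyond its neighbours. Estimates made through such a screen can be well off while fitting nicely, and mutually polarizing sites may compound the mistake.

Your boron is in that position. In phosphonium tetracyanoborates, probably for this reason, CHELPG plus polarization makes the anions associate and slows diffusion about four to seven times, despite reasonable nonpolarizable behaviour. For your anion this is only a suspicion, but weakening other attractions to gain speed could conceal it.

First see whether close contacts in the anion–anion radial distribution function grow when polarization is added. Then rerun with nothing changed but the anion charges, using atomic dipole moment corrected Hirshfeld (ADCH) values, which repair tetracyanoborate provided that only cation–anion well depths are scaled. Average equivalent atoms, keep the total at −1, and regenerate the Drude topology. If the charges are responsible, the contacts should recede and diffusion should rise. Adopt ADCH only if both benchmarks support it.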